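Dear student,

When a number responds to something besides its intended subject, it singles out whatever has plenty of that something. Ecologists meet this in land cover scores merged from several maps. A score divided between forest and grass suggests mixed habitat, but disagreement among the maps divides it too. A plant recorded in poorly mapped country can therefore seem fond of edges. Keep that in mind as we turn to your project.

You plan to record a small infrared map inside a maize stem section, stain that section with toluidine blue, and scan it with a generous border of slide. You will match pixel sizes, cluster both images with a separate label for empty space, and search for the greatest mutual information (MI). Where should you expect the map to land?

Your candidate sites, like the ecologist's, can earn their scores in two ways, and the total won't tell you which. Real anatomical agreement corresponds to real mixed habitat. The counterfeit is a tissue cluster that happens to cover empty slide, which MI rewards just as readily. Wholly blank windows score nothing, so I would watch for false matches along the stem's rim or around holes. You could end up describing pith chemistry as rind.

In human tissue sections, plain MI favours such background-rich places despite a separate label. For maize that remains a suspicion, so photograph where you measure and test it. Find background in both images, thresholding raw absorbance for the infrared, since scattering correction makes empty pixels look absorbing. Then maximize restricted mutual information, MI + m·log(1−α) + b·log(1 + αm/b), starting with α = 0.25. Take m as the fraction blank in exactly one image and b as that blank in both, dropping the last term if b is zero. This discourages tissue on background without prescribing any tissue pairing. The winning position should have small m and agree with your photograph.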